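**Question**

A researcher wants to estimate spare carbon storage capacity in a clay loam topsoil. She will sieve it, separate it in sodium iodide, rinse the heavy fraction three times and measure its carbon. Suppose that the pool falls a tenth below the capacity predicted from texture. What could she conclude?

**Model answer**

Her estimate follows a purification with an unexamined waste stream. Such steps lower totals whenever the target is mobile in the cleaning liquid. In milk analysis, for example, acetone intended to strip fat from collecting particles can also strip the fluorinated pollutants being sought.

Here the rinses carry away carbon, so the apparent spare capacity could have been created at the bench. She cannot yet conclude that any exists.

After separation in a sodium salt, three rinses remove something like a tenth of total soil carbon, enough to explain the gap. She should confirm that her iodide contributes no C or N, repeat the separation, and dry the pellet unrinsed at about 50 °C. The pool is the ground pellet's carbon concentration multiplied by its mass, salt included, divided by starting dry soil mass.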